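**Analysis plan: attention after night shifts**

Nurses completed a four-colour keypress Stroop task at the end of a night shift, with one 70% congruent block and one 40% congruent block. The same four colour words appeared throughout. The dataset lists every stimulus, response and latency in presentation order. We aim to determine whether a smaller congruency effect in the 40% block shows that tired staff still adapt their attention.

Words retrieve their most recent response across intervening trials, which can mimic adaptation despite previous-trial adjustment. Before exclusions, we will therefore trace each word to its last occurrence within nurse and block, coding `match` as +0.5 if that response is currently required and −0.5 otherwise.

We will fit multilevel latency models containing `congruency * block_type`, with and without `match`, to the same trials. An interaction that vanishes will be considered explicable by retrieval alone. One that persists could reflect control or contingency learning. Because existing evidence is mixed, readers should check both estimates and their intervals.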